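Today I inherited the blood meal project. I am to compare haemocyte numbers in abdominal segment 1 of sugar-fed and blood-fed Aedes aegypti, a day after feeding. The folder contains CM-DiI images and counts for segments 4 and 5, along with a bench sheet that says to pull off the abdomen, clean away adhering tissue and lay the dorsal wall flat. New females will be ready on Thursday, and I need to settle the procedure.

What would I tear by pulling off the abdomen? Segment 1 adjoins the flight muscles, and their fibres pick up CM-DiI once disrupted. Haemocytes would vanish into that fluorescence, leaving my totals too low. Cleaning with forceps would injure more fibres, and I cannot trust a rinse to help. I need my numbers before anything is cut.

On Thursday I will inject PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342, making a tiny wound well clear of segment 1. The live females get 20 minutes at 27°C. Then I will immobilise them on ice, restrain them back upwards with wings parted and thorax unsquashed, and immediately score cells through the dorsal cuticle. The segment margins will be my boundaries.

Both diet groups must get this same preparation. I should also confirm that cells are comparably visible in each, since pigment and depth can still conceal some.

The existing counts for segments 4 and 5 can stay, as this gives me no reason to distrust mid-abdominal dissections.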